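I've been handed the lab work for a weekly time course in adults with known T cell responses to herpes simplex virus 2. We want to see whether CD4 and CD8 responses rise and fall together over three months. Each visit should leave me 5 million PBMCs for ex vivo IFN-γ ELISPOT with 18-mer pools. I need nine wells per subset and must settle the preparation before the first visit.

Normally I'd divide each sample and deplete CD4 from one tube and CD8 from the other, but that throws half of each subset away. At 500,000 starting PBMCs per well, I'd have just five wells apiece.

I can get ten by pulling out the CD8 cells once and plating them, beads and all. For these viral responses, cells on M-450 Dynabeads count about the same as CD4-depleted PBMCs. Pulling out CD4 cells instead would cost me much of their signal.

So I'll use about five washed anti-CD8 beads per expected CD8 cell, mix for 20 minutes at 4°C, separate, and wash the bound cells twice. Each fraction goes into 1 ml, at 100 µl per well for 24 hours.

I need two peptide dilutions. Bound cells get 3.3 µg/ml per peptide, since a tenth of that can lose CD8 responses. Unbound cells get 0.33 µg/ml, since the higher dose depresses CD4 counts.

Agreement near the detection limit or with other beads is unsettled, and I'd compare both preparations before relying on it there. For these clear responders, I'll use one M-450 separation at every visit.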